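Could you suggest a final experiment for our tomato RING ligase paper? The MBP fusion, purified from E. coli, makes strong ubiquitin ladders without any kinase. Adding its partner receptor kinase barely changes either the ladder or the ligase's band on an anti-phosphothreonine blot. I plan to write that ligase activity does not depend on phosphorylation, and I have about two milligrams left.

Your ligase may have been phosphorylated and activated inside E. coli, leaving your kinase little to add. Treat some with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, repurify it, and incubate with ATP and active or kinase-dead partner. Compare untreated, mock-treated, dephosphorylated and rephosphorylated ligase for phospho-signal per MBP signal and for anti-MBP ladders at equal loading. If both fall and return with active kinase, phosphorylation probably promotes activity. Evidence for such host activation is limited, but claim independence only if activity survives verified dephosphorylation.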